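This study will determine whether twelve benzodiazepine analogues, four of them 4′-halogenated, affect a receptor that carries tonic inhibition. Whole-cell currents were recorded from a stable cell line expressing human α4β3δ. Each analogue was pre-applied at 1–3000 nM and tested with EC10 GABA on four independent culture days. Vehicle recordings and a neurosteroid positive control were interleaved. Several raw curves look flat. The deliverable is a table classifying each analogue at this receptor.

**Rationale.** A flat curve needs additional investigation when potentiation at the classical benzodiazepine site could be balancing inhibition at another site. That concern applies especially to 4′-halogenated analogues at receptors such as α1β2γ2, and it is addressed with full curves in flumazenil. The present line expresses δ in place of γ and therefore lacks the classical site. This source of cancellation is absent, so the standard analysis will be applied to the existing recordings, with no antagonist arm.

**Quality control.** Recordings will be retained if the seal, series resistance and initial GABA responses were stable. A culture day will be accepted only if the neurosteroid produced clear potentiation. Exclusions will be made without reference to compound identity.

**Normalization.** The response at each concentration will be calculated as R = I(GABA + analogue) / I(GABA). Each value will then be divided by the equivalent ratio from vehicle recordings at the same elapsed time, so that rundown is not scored as inhibition.

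**Replication.** Cells will be averaged within each culture day. Means and 95% confidence intervals will be calculated across the four days.

**Fitting.** Concentration-dependent responses will be fitted with a Hill equation whose baseline is fixed at 1. Potency will be reported only where the data define a plateau. Flat series will be displayed without a fit.

**Classification.** An analogue will be called a potentiator if R rises with concentration and the interval for its greatest effect lies above 1. It will be called an inhibitor if R falls and that interval lies below 1. Flat series will be entered as "no detectable modulation under these conditions," with intervals showing how large an effect remains possible.

**Scope.** All entries will refer to α4β3δ at the tested GABA and analogue concentrations. They will not be extended to γ-containing subtypes.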